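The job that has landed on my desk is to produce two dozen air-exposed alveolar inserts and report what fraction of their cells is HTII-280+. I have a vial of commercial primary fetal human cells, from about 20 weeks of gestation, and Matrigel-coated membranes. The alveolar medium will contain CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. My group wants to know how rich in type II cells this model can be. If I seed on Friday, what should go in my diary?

A figure from inserts lifted on Monday, just because they look closed, would probably understate what this model can do. HTII-280+ cells only accumulate after confluence, and submerged cultures end up with more than air-exposed ones. I should expect about a tenth of the cells during days 7–14 under medium, with the high point near day 14 and a decline beyond it. They persist after a lift on that day. I will therefore keep both chambers supplied with supplemented medium for two weeks, lift on that Friday and count after 7–14 more days.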